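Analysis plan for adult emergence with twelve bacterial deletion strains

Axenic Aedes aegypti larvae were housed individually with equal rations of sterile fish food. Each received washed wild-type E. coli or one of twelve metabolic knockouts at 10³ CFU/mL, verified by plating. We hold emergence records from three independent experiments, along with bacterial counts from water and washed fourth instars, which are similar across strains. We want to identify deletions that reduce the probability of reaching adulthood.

Heavy inocula, around 10⁸ CFU/mL, can conceal a knockout's effect, probably by feeding larvae with cells grown in rich medium. These wells began at 10³ CFU/mL, so nearly all bacterial biomass arose on the larval diet and that concern does not apply. We will analyze the records as collected, using a binomial mixed model with strain as a fixed effect and experiment as a random effect. Because bacterial counts are comparable, lower emergence than wild type will be read as suggesting a metabolic contribution, to be confirmed by complementation.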